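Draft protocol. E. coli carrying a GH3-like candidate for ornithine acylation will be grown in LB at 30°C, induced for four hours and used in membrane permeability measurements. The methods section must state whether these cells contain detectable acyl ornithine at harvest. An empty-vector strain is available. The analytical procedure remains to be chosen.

Comments. This resembles a gene screen that depends on the host for substrate. There, an active GH3-like enzyme can be missed, probably through scarce free fatty acid, so screening starts in lysate with ATP, magnesium, ornithine and detergent-dispersed acids, including non-hydroxylated ones. That error, however, requires a conclusion about the enzyme's ability. You are asking only what these cells contain. If the enzyme sits idle, "none detected" is the correct answer, so analyse the cells directly.

1. Grow and induce both strains exactly as for the permeability measurements.
2. Harvest equal biomass and perform a Bligh–Dyer extraction.
3. Compare the extracts by LC-MS, and report the cells' acyl ornithine content.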